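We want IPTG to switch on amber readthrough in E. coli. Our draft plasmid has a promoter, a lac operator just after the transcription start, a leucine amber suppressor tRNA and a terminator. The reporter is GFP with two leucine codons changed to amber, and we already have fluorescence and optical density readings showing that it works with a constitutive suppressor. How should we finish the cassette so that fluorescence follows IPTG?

Work backward from the signal. Fluorescence requires readthrough, which requires a folded, charged tRNA. Polymerase copies everything after the start site, so this cassette produces:

transcript = operator RNA + tRNA + trailer.

RNase P removes natural leaders, but you cannot assume that it will remove operator RNA. That extension can abolish suppression, leaving GFP near background with or without IPTG.

Repression needs the operator in the DNA, while translation needs it off the tRNA. The transcript should therefore cut itself at the boundary.

1. Leave the operator in place and follow it with a hammerhead ribozyme, which tolerates upstream extensions.
2. Join the mature tRNA without a spacer or scar, so cleavage falls immediately before its first nucleotide.
3. Make the ribozyme's 5′ arm complementary to the tRNA's first several bases.
4. End with a processable 3′ trailer and a terminator.

Evidence for this rescue covers one promoter and one tRNA, so compare fluorescence per optical density with and without the ribozyme, induced and uninduced. A catalytically dead ribozyme tests whether cleavage is responsible. A native tRNA leader remains an untested alternative.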